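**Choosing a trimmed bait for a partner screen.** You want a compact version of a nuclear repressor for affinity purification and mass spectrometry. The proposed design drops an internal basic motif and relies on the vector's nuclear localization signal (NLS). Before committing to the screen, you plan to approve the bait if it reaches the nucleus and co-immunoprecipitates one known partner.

**Risk:** Passing both checks does not make the motif import-only. With overexpressed, tagged VIN3 and VAL1 in HEK293T cells, an extra NLS restores the deletion's co-IP, although a nuclear point mutant loses most or all association. Other baits need checking individually.

**Check:** In the intact repressor, without the vector's NLS, change the third residue of the four-residue NLS core to alanine. Importin relies least on this position. Confirm nuclear localization, then compare co-IP with wild type at equal input.

**Action:** Loss calls for direct binding assays, while retention is inconclusive. Either way, screen with the native motif in place.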